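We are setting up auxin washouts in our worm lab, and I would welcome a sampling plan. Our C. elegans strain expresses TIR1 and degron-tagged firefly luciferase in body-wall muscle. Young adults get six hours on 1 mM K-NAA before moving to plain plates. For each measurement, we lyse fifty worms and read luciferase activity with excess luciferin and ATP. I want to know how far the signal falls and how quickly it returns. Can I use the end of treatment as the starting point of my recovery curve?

Yes, you can. That starting point misleads when the readout lies far downstream of the target, as locomotion does. Such a function can carry on for hours without the protein, then fail after washout while levels are still low. You are measuring the tagged enzyme's own activity in a lysate with substrates supplied, so the signal reports how much active enzyme is present at collection. There is no downstream process to lag behind it.

Run an ordinary recovery series. Collect worms before treatment, at removal, and at about 3, 6, 12, 24 and 48 hours afterwards. Wash them thoroughly, keep progeny out of the samples, and use at least three independent populations. At every time, include untreated worms of the same strain and age that have been handled identically.

Subtract the blank from all readings and divide each treated value by its control. Report the fraction remaining at removal and the time taken to regain half of the lost signal. If the curve is still climbing at 48 hours, extend the sampling.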